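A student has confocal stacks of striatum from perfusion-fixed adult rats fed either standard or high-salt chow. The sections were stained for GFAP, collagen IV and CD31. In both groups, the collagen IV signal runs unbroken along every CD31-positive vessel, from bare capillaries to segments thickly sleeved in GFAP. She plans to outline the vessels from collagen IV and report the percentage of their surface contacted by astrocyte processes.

**1. How does a coverage value arise from these images?**

One stain defines the vessel surface, and GFAP marks which parts count as covered. Only vessel surface that stains enters the calculation, so the outline must represent covered and uncovered segments fairly.

**2. When does a collagen IV outline mislead, and does it here?**

In perfusion-fixed adult rat brain, heavily GFAP-wrapped segments often show little collagen IV, even after pepsin retrieval. They drop out of the mask, and coverage reads too low. The surface must then come from an independent label that is continuous and preserves GFAP staining. Here, however, collagen IV follows CD31 through the thickest GFAP sleeves in both diet groups. Those segments are retained, so her mask is suitable.

**3. How should she proceed?**

She should build the surface from collagen IV as planned. She sets one contact distance for both groups from the measured offset between collagen and clearly apposed processes. For each rat, she calculates 100 × surface area within that distance of GFAP / total vessel surface area, and then compares the diets.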